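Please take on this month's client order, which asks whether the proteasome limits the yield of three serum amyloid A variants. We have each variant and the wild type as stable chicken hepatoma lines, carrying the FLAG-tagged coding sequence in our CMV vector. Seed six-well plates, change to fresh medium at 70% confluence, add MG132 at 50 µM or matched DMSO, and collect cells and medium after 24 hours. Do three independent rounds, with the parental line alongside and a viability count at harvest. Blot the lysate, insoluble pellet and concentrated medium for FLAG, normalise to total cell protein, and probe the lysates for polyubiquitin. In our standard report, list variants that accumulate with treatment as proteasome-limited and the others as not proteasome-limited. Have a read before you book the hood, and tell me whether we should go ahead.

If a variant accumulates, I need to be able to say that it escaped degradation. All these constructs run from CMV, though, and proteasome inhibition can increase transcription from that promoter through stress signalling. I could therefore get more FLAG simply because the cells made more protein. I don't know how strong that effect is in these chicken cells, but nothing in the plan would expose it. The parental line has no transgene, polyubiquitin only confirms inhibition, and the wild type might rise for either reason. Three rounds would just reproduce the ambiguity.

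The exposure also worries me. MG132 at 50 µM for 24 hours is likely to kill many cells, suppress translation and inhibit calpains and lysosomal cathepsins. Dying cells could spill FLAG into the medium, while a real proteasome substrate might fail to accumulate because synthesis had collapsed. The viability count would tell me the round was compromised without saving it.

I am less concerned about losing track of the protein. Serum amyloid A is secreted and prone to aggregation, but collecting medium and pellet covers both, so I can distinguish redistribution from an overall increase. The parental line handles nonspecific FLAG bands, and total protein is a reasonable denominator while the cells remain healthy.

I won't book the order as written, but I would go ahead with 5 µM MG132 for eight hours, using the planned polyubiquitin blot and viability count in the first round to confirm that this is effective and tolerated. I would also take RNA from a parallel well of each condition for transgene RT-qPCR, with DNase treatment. What would I tell the client about a variant that does not accumulate? Its band reflects synthesis as well as loss, so a fall in message could cancel real rescue, especially for a protein that mostly leaves by secretion. The direction cannot be worked out from the promoter. There is experimental evidence in these hepatoma cells that a day of high-dose MG132 can lower CMV-driven amyloid A mRNA and weaken the bands in both lysate and medium. That evidence is narrow and the cause is unsettled, so I cannot assume my milder treatment escapes it.

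I'll therefore compare each treated transcript with its DMSO control, looking for a drop as carefully as for a rise. Total FLAG that increases clearly beyond its message will be reported as consistent with proteasome limitation. If the message falls and the band is flat or weaker, I'll report that variant as unresolved and measure its turnover by a short chase before anyone calls it not proteasome-limited.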